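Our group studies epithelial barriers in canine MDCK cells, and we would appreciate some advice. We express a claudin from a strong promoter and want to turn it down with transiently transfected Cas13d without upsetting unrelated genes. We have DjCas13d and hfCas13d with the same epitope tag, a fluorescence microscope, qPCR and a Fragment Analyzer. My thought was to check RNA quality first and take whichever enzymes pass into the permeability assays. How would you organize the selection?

Please remove the RNA quality gate from the selection, because it could eliminate your best candidate. Electrophoresis mostly shows ribosomal RNA, and orthologs seem to differ in their appetite for it. Expect that hfCas13d may occasionally fragment rRNA despite being gentler on the transcriptome, and that DjCas13d may pass while perturbing hundreds of genes. Watching the Cas13 band fade on a western is no dependable substitute. Select on guide-dependent loss of an untargeted reporter, as follows.

1. Clone both enzymes into the same vector, followed by 2A-mCherry. Pair each with its native direct repeat, using a shared claudin spacer and a shared non-targeting spacer.

2. Transfect all four combinations in at least three replicates, with claudin at the highest level you intend to use.

3. Two days later, quantify claudin mRNA and collect red images with identical settings.

4. Subtract background and compute, separately for each enzyme, mCherry with the claudin guide divided by mCherry with the non-targeting guide. This is the result that matters most. Provided claudin falls similarly, advance the enzyme whose ratio is closest to one, even if its RNA trace has extra peaks. Use the interaction between enzyme and guide in a two-way ANOVA to assess the difference.

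5. Compare tag levels in non-targeting lysates. Matching protein can take roughly three to four times less hfCas13d plasmid. A worse performer that is expressed less cannot blame its dose. In any other case, reduce its plasmid, make up the mass with filler DNA, and repeat.

6. Verify by RNA-seq in triplicate, comparing each enzyme with its own control. Total the induced and repressed genes at adjusted p below 0.1 and a change of 1.4-fold or more, remembering that some are indirect effects.

I would keep that last step, as support comes from limited work with overexpressed targets in human and mouse cells. Scarce targets may reveal no difference, and viral delivery remains untested.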